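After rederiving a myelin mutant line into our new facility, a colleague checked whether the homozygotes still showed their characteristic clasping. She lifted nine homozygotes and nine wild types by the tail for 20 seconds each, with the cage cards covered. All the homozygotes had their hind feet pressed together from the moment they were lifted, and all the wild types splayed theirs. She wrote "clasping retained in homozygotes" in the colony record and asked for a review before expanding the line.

Her conclusion is sound, and the test suited her question.

The thing to check in any brief suspension is whether someone has declared a mutant unaffected because its legs stayed apart. Mild neuropathy may show only as gradual narrowing after the first couple of minutes. A claim that the phenotype is absent therefore calls for a single six-minute recording, with the angle between the hindlimbs measured during minutes 1–2 and 4–5 and compared with that of wild-type littermates.

Here, the homozygotes had their feet together as soon as they left the cage. The sign she was looking for was already fully visible, and keeping them suspended would have caused needless stress.

She should add the animals' ages, the counts and the 20-second duration to the record, and list the controls as showing no clasping within that time. Because clasping has several possible causes, any later claim about the nerves themselves will need evidence such as conduction measurements. She can expand the line as planned.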